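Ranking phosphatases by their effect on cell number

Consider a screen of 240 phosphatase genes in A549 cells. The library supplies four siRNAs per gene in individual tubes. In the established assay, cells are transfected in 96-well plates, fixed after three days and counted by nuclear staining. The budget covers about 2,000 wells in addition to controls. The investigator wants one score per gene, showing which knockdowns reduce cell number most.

Each count arises from knockdown of the intended transcript, effects of that sequence on other transcripts, and measurement noise. The sequence's own bias is usually the main error. An siRNA therefore tends to agree well with itself on repetition and poorly with others against the same gene.

Averaging four separate wells seems the natural remedy, but in duplicate it consumes 1,920 wells. Pools need 480 and can rank genes at least as reproducibly, perhaps because each sequence's off-target effects are diluted while all four attack the target.

Begin by mixing each gene's siRNAs equally, keeping the total dose at that of one siRNA, such as 5 nM each for 20 nM. Perform two independent transfections. The second provides quality control, and a third adds little if they agree.

Convert counts to y = log2(count + 1). Then calculate z = (y − median)/(1.4826 × MAD), taking the median and median absolute deviation (MAD) from each plate's library wells. This assumes that most genes have little effect. Average each gene's two z values and sort, with the most negative first.

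Give the remaining wells to different sequences, starting with the leading candidates. An off-target hit can appear in both duplicates, so validation requires fresh siRNAs in individual wells.

Support for pooling is narrow and concerns agreement between libraries rather than true hits. Some laboratories find singles better. To check locally, screen a subset of genes in both formats with equal replication, and correlate each set of scores with the average of independent siRNAs from another vendor. Expect low correlations, and bootstrap over genes to judge their difference. Retain pools unless singles clearly come out ahead.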